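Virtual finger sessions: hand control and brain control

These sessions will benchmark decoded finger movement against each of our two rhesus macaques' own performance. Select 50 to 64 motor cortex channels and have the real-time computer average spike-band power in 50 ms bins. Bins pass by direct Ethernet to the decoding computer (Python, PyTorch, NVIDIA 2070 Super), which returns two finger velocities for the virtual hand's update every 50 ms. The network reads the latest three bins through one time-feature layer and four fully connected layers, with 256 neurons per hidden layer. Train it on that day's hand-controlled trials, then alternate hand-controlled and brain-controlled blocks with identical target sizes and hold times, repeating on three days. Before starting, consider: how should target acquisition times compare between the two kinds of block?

Let's follow one bin around the loop and see what each step adds. Averaging over 50 ms suppresses noise but also blurs rapid changes. The Ethernet link then carries at most 64 values, a few hundred bytes, in roughly a millisecond or less. The network has some hundreds of thousands of weights, so on this GPU we expect roughly one to a few milliseconds, including Python overhead and copying. Could we overrun the update? We would need about ten times that delay, so routine overruns are implausible.

Next we have the three-bin history. It spans 150 ms, but it slides forward and always includes the newest bin, so we aren't waiting 150 ms for each answer. It adds modest smoothing, partly offset because motor cortex activity leads movement.

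Then we come to channel selection and training. The hand benefits from the whole motor system and matching proprioception, while the decoder gets a noisy sample of 50 to 64 channels and a mapping learned under hand control. Its velocity errors accumulate into position errors that the monkey must correct by sight. With two finger groups needing to settle together, we get overshoots and target re-entries that can cost hundreds of milliseconds, far more than the computation.

So we should expect both monkeys to acquire targets successfully under brain control, but more slowly than with their hands, roughly one and a half to two times as long, with much of the excess spent settling. That gap is a fair measure of decoding performance, and the separate computer should contribute very little to it.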